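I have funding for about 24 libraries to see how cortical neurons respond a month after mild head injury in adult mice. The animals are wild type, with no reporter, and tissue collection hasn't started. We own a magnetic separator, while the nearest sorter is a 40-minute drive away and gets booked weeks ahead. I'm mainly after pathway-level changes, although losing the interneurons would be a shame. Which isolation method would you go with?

I'd snap-freeze the cortex and sort NeuN-positive nuclei for bulk RNA-seq. Frozen tissue can wait for your booking, and nuclei retain interneurons well. Magnetic isolation of whole adult neurons tends to give poor survival, dissociation stress and non-neuronal carryover.

Use one mouse per library, with 12 injured and 12 sham. Dounce 30 to 50 mg of cortex in ice-cold lysis buffer with 0.1% NP-40, clear myelin through iodixanol, and stain for 30 to 45 minutes with conjugated anti-NeuN and DAPI. Keep RNase inhibitor at 0.2 to 1 U/µl throughout and travel on ice. Sort about 50,000 single nuclei into lysis buffer, balancing groups across sessions, and gate generously because injury can lower NeuN.

Make low-input total RNA libraries, sequence 30 to 40 million read pairs each, and count intronic reads too. You'll miss cytoplasmic RNA, and interneuron-specific changes will be diluted, but pathway analysis works well.

If sorting proves impossible, try magnetic anti-NeuN capture of nuclei, checking purity by microscopy. If interneurons become the main question, choose single-nucleus sequencing of fewer animals.

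Book the sorter now, including a pilot on spare cortex to check Snap25 and Gad1 against Aqp4, Plp1 and Flt1 by qPCR.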